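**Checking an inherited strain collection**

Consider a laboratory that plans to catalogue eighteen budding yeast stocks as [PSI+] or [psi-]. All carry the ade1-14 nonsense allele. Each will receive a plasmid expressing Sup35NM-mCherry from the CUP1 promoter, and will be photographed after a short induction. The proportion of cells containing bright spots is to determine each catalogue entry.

Change the reporter to Sup35NM-GFP before starting. With the mCherry fusion, [PSI+] cells usually fluoresce evenly, across backgrounds and prion variants, so whole stocks would be wrongly entered as [psi-]. The fusion's ability to enhance suppression and induce the prion gives no assurance that it displays existing aggregates.

Induce the stocks with 50 µM copper sulfate beside three controls, matching construct, conditions and, where possible, background. Then compare the fractions of cells with foci.

- A known [PSI+] strain must show clear foci before any negative is believed. If it does not, check the induction and that strain's status.
- A [psi-][pin-] strain should remain diffuse.
- A [psi-][PIN+] strain reveals aggregation caused by the assay itself. Rings indicate new aggregates, but these can also be dots, so spots alone do not prove prior [PSI+].

Confirm the assignments in uninduced cells. Suppression of ade1-14 due to [PSI+] should disappear after three passages on 4 mM guanidine hydrochloride. Leave any stock supported only by diffuse mCherry unclassified until it has been retested with GFP.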